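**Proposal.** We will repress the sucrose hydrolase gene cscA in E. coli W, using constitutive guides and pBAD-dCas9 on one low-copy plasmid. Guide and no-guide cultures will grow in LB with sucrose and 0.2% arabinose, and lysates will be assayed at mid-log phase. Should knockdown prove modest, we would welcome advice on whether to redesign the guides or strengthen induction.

**Review.** Every baseline here contains an additive presumed neutral. If it shifts the readout as the treatment does, real effects shrink. Artificial saliva, for instance, inexplicably raises inflammatory signals in oral cell monolayers, and can mask the products it delivers.

I suspect your arabinose. At 0.2% it suppresses gusA, probably through catabolite repression, and cscA is also a carbon-utilization gene. Good guides could look weak, and more inducer could make matters worse.

Please start without arabinose, rather than saving that for troubleshooting. Promoter leak can give about 100-fold gusA knockdown, though your system needs testing. Pilot a few guides uninduced, and measure no-guide activity with and without arabinose. If every guide is weak, work upward from very low doses, accepting only those that leave control activity intact.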